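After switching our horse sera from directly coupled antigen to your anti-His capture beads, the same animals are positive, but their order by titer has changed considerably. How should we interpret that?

Most likely the two formats display different epitopes. Direct coupling modifies lysines and can hide or distort parts of the antigen, while His capture orients it and often preserves its fold. Horses differ in which epitopes they target, so positives can stay positive while their order changes. Neither ranking is automatically the right one, and the results should not be pooled.

First exclude reactivity to the capture bead itself, since some horses have antibodies that bind mouse or other animal IgG. Run the sera that moved most on anti-His beads with no antigen and with an unrelated His-tagged protein. If the horses that climbed also bind these, preincubate sera with nonimmune IgG from the capture antibody's species, starting around 100 µg/ml, and use a cross-adsorbed secondary.

On the same plate, run dilution series in both formats and overlay the unscaled curves. Antigen density differs between them, so single-dilution readings can reorder through saturation or avidity. If strong sera share a ceiling and the rankings converge on titration, use a higher dilution or endpoint titers. With tag-captured antigen, sera can also plateau at very different heights, and EC50 titers then overrate the low curves because they ignore height. If yours do, see whether background-subtracted area under the curve, over a common log-dilution range, restores agreement. If you multiplex, also test singly, because His-tagged antigens can migrate between capture beads.

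If controls are clean and the difference persists, treat it as real. Choose the format and readout that better track neutralization or your reference test, or keep direct coupling if continuity with earlier data matters most.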